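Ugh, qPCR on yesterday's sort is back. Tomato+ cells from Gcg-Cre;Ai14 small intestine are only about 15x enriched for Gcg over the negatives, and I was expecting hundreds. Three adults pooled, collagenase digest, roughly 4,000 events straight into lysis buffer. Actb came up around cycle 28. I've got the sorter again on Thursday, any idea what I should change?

My best bet is that many of your Tomato events aren't L cells. If yours is a BAC Gcg-Cre, it can also label Gcg-negative mesenchymal cells in the villus cores, which collagenase releases. With a target this rare, autofluorescent dying cells and doublets also easily swamp the gate.

On Thursday, stain for EpCAM, plus CD45 if you have it. Sort EpCAM-positive, CD45-negative Tomato cells, collecting EpCAM-negative Tomato cells separately to see how much they contribute. Add DAPI, gate singlets tightly, and plot Tomato against an empty green channel. Take only the very bright cells off the autofluorescence diagonal, using a Cre-negative sample to set the boundary. Expect well under 1% of the epithelium.

Poor RNA recovery may contribute, as cycle 28 is late for Actb from 4,000 healthy cells. Use the distal third of the small intestine, where L cells are richer, collect the digest in short rounds onto ice, and include DNase and 10 µM Y-27632. Keep the sorted volume small relative to the lysis buffer, vortex and freeze promptly.

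The quickest test is to sort a couple of hundred events onto a slide first. Debris, dim cells or clumps implicate the gate, while bright single cells point towards RNA handling or labelling. Before then, run Pyy, Vim, Acta2 and an enterocyte marker such as Alpi on leftover cDNA. Little Alpi depletion would support contamination. High Vim and Acta2 suggest mesenchyme, though some L cells express Vim too.

If a clean sort still gives 15-fold, stain sections for GLP-1. Ai14 permanently records even brief Cre activity, so your line may label other epithelial cells too. Red ribbons running up the villi would give that away.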